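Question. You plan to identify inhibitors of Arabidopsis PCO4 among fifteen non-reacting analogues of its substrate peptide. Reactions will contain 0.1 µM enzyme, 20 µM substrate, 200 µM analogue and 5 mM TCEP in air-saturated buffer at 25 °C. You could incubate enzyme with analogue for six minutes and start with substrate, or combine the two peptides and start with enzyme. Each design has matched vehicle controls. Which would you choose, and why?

Model answer. Oxygen depletion is a natural concern with an oxidase, but air-saturated buffer holds over ten times the oxygen that this much substrate can consume.

The important difference is that one design allows a period of binding without catalysis before measurement starts. If a ligand changes an enzyme, and the change fades more slowly than the ligand leaves, the subsequent rate reports that change along with any inhibition. A vehicle control reproduces the wait but not the binding, so it cannot separate them.

Here the analogues are those ligands, and for PCO4 the change is known to be an acceleration, probably because a more active conformation persists. The first design would thus understate inhibition, and could reverse its sign.

I would choose the second, because preincubating PCO4 with unreactive mimics can raise its rate several-fold and make an inhibitor appear to activate. I would include preincubation only as a separate condition, adding an unrelated-peptide control to each design. After quenching at 0, 0.5, 1, 1.5, 2 and 5 minutes, I would fit each condition's linear range and divide by the corresponding vehicle rate. Analogues whose ratios on simultaneous addition fall below one by more than control scatter would go on to dose-response, using the same order of mixing.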